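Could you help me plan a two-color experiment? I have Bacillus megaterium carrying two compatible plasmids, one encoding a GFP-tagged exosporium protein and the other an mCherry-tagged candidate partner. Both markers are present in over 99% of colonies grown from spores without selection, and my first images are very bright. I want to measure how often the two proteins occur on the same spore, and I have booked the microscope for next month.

First, rebuild the strain with both fusions integrated in tandem at one neutral chromosomal site, keeping their native promoters and placing a terminator between them. Two plasmids give mixed double, single and dark spores, and excellent marker retention does not guarantee labeling, so you could mistake a vector effect for biology. Integrated fusions are dimmer but generally label over 90% of spores. Evidence beyond one species' exosporium is lacking, so verify yours. Choose a few hundred spores per independent preparation in brightfield, score both channels against untagged spores, and report all four classes.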